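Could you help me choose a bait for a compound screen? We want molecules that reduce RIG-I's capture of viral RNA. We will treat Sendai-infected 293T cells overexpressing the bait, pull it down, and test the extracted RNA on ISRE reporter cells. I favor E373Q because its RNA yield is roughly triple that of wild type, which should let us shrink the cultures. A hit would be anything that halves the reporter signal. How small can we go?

Size the screen around wild type. With E373Q, even your vehicle controls will probably read near background, leaving no signal to halve. The mutant needs hydrolysis to let go of host RNA and apparently fills up with it instead of viral RNA. Its extra yield is therefore no basis for smaller cultures.

Run one untreated pilot, since the evidence covers few conditions and gives no exact fold loss. Compare both baits at 250 ng RNA per well of a 24-well plate, subtracting background from infected-cell pulldowns of an irrelevant protein and an RNA-binding mutant. Read relative potency from wild-type dilutions, then multiply by relative RNA yield per protein. Preserved capture predicts about one, but expect much less. Record an upper bound if nothing registers.

In the same pilot, check 28S enrichment, measure viral RNA in lysates and eluates, and mix the preparations to exclude inhibition.

Then choose the smallest wild-type culture for which half the vehicle signal remains clearly above background. Recheck input viral RNA for every hit, because reduced infection would also lower the readout.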